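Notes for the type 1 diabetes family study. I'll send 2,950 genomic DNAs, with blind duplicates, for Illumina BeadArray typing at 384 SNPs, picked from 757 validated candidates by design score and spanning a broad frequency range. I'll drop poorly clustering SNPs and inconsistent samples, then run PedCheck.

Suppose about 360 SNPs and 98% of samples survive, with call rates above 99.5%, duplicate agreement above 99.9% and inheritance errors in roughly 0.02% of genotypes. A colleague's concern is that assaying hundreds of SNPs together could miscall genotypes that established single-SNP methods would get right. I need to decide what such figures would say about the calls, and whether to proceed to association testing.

If this study produced a false association despite those figures, the genotyping fault would have to be reproducible, since blind duplicates expose random errors but agree on systematic ones. The natural candidates are a variant beneath an assay oligonucleotide that makes one allele drop out, or a related sequence that distorts the clusters.

The families provide a separate check on both. Heterozygotes miscalled as homozygotes generate inheritance errors, although biallelic markers reveal only some of them. About 2,890 samples at 360 SNPs give just over a million genotypes, so 0.02% represents roughly 200 inconsistencies. Even if only a quarter of errors were detectable, the underlying rate would be roughly 0.1%, comparable to good single-SNP assays. Widespread miscalling from multiplexing is incompatible with that. A few bad loci could still hide within the average and bias transmission tests, typically towards apparent overtransmission of the common allele, but they should stand out through concentrated inheritance errors or missing calls.

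What could escape both checks entirely is a consistent allele or strand mislabelling, particularly at A/T and C/G SNPs. This would reverse the reported risk allele without creating an association within the study. It is an annotation problem shared by single-SNP methods, and should be uncommon among validated markers checked against the manifest and reference frequencies.

The figures would therefore show that the retained calls are highly reproducible and very probably accurate, and association testing should proceed. They apply to these selected, well-designed assays and do not promise the same success for arbitrary SNPs. Inheritance errors and founder Hardy-Weinberg proportions should be reviewed per SNP, inconsistent family genotypes set to missing, and cluster plots inspected for the leading associations. Retyping the panel by a single-SNP method beforehand is unnecessary.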